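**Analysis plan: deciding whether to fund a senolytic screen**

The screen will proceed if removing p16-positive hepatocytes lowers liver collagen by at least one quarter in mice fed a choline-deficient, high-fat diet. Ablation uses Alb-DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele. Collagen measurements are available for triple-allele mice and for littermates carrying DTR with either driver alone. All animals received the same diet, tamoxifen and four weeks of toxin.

We will calculate the reduction as 1 − (triple-allele mean ÷ Alb-DreERT2/DTR mean), with a confidence interval. Both genotypes leave most hepatocytes guarded by one stop, whose leakage could cause scarring under repeated toxin. Mice without Dre lack that background, so using or pooling them as the reference could wrongly cancel the screen. They will provide a secondary comparison, because the primary one leaves p16-CreERT2 unmatched. As this artifact rests on limited evidence, we will also check for excess collagen, zone by zone, in Dre controls relative to Cre controls.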